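Seeing little antibody staining, you might decide that a leaf cell has hardly any ARP2/3, an actin-organising complex. Yet detergent can wash it out of fixed cells, probably because aldehydes anchor it incompletely. An additional crosslinker keeps it there.

You could misjudge macrophages too. Lift these immune cells from a dish by long, warm enzyme digestion and their surface marker CD11b reads low, probably because it gets cut. Both preparations take away some of what we came to measure.

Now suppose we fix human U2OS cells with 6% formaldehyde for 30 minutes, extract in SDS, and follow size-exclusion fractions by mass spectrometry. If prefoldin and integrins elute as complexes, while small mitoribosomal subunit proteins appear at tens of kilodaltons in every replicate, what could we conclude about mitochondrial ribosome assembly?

SDS is our detergent wash or digestion, and what it removes is any association without a covalent bond. Unlike the leaf protein, our subunits remain detectable, so we could mistake them for a natural unassembled pool.

We can conclude nothing about assembly yet. Fixation that holds cytosolic and many membrane complexes can fail in or facing the mitochondrial matrix. The evidence is narrow, but both this subunit and most of Complex I come apart, probably for lack of crosslinks. So check a known complex in each compartment, and run a native extract alongside. If the subunit is whole there, attribute the monomers to the preparation and use the native profile.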